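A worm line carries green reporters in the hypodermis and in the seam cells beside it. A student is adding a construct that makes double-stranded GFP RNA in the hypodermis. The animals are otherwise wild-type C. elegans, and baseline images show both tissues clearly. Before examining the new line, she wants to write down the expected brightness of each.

Predicting two dark tissues could badly overestimate seam knockdown. A cell is silenced by RNA it either makes or imports. Driving an intron-spaced hairpin with dpy-7syn1 avoids the native promoter's weak activity in dividing seam cells. That leaves import, which contact alone does not guarantee will cause visible silencing. She should therefore use dpy-7syn1 and predict a dim hypodermis beside a bright seam. Because evidence is limited and labs report mixed results on spread, she should check both reporters against non-carrier siblings at matched, unsaturated exposures.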